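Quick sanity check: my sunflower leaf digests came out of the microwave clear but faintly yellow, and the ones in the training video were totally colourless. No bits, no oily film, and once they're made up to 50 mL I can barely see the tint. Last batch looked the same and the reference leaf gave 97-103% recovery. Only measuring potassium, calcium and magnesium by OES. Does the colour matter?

No, your digests sound fine. A faint yellow tint is normal after nitric acid digestion, usually from dissolved nitrogen oxides or a trace of residual organic matter, and neither matters at that level for potassium, calcium or magnesium by OES. Clear solutions and 97-103% recovery from a batch that looked the same are much better evidence than the colour in a video. Go ahead and run them with your usual blanks, acid-matched standards and reference leaf.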